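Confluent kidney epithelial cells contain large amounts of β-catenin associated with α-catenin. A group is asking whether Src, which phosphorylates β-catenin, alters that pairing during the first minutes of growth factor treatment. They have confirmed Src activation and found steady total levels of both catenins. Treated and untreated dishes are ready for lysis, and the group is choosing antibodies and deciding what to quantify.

Immunoprecipitate total Src, and measure how much α-catenin accompanies each unit of β-catenin. The reason follows from treating the lysate as a mixture.

Let f be the share of β-catenin on Src. Call its α/β ratio B, and that of the remainder U. A β-catenin pulldown returns the weighted mean, fB + (1 − f)U. If treatment affects only the bound share, U is constant and the observed change is f × ΔB. When f is around a hundredth, the effect shrinks a hundredfold. Capturing Src discards the remainder and returns ΔB at full size.

It also discards most of the signal, so use milligrams of lysate and require bands clearly above an IgG control. Probe for Src and both catenins. A reduced α/β ratio with stable β-catenin/Src indicates changed composition, while matching declines in both catenins indicate reduced binding. Test causation with a Src inhibitor, remembering that selection of partner-free β-catenin remains possible.

Applying this reasoning to Src is an extrapolation, so verify first that its complexes survive your lysis and washes.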